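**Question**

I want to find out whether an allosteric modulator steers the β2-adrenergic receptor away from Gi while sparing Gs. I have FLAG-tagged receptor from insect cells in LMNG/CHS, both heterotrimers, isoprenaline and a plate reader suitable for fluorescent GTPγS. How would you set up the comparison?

**Best answer**

You'll be interpreting a negative from a component taken out of context. Natural surroundings can prop up a marginal interaction, which then fails without them. In gene regulation, a mutant activator can look dead on its isolated DNA site but work on the whole promoter, possibly thanks to adjacent factors.

Your missing context is the bilayer, so the modulator could look more selective than it is. Another GPCR, mGlu5, can lose one G protein response under one ligand combination in LMNG/CHS, with its other responses intact, and recover it in lipid. For your receptor, that is only a suspicion.

To settle it, test both G proteins with vehicle, isoprenaline, modulator and both ligands, in detergent and again in lipid. Try 12% DMPC:CHAPSO bicelles at 2.8:1, with their own vehicle baseline. Credit the modulator with excluding Gi only if the loss persists in lipid and cells.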